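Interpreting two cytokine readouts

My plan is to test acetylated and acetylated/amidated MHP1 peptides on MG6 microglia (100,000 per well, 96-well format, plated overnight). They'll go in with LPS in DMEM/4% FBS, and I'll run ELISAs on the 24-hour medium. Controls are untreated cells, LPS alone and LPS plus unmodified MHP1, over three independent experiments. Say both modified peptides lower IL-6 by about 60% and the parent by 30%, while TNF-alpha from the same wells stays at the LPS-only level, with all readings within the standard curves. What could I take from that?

Each ELISA reports cytokine accumulated over 24 hours, so I first wonder whether fewer living cells could explain the lower IL-6. If the peptides were simply killing microglia, they would have to remove roughly 60% of the secreting capacity, and I'd expect TNF-alpha in the same wells to fall too. It doesn't.

TNF-alpha is released earlier than IL-6, so could late death hide behind it? Most cells would have to stay healthy through their TNF-alpha output, then fail before making much of their IL-6. That is possible, but it is a narrow scenario for peptides present from the start, and such damage should be obvious under the microscope at harvest.

Could the peptides mask IL-6 in the assay? I see no particular reason for a short RANKL-derived peptide to block that antibody pair, and general interference should affect both ELISAs. With everything on the standard curves, assay saturation isn't hiding a TNF-alpha drop either.

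I'd take this as a real reduction in LPS-induced IL-6 output, with both modified peptides more effective than the parent at the tested concentration and no evident gain from adding amidation. Cell killing is an unlikely explanation. I'd describe it as IL-6 suppression with 24-hour TNF-alpha spared, without claiming general blockade of LPS signalling.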